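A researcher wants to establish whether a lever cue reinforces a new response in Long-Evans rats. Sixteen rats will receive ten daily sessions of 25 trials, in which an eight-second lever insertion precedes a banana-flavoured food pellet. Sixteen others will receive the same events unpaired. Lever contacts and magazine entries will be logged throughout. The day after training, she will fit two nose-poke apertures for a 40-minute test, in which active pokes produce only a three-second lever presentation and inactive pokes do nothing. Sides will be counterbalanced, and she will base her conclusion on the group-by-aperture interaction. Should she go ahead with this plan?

The design isolates what the lever gains by predicting food. Both groups receive the same pellets and lever insertions, so familiarity with the cue and food exposure in the chamber are matched. A moving lever can be mildly reinforcing in itself, but that would also appear in the unpaired rats. General arousal should raise poking at both apertures, and counterbalancing handles side preferences.

Food has no plausible route to reinforcing the new response directly. The apertures are absent during training, and no pellets are delivered at test. Any lingering banana odour would be common to both groups and would not consistently favour the active side. Magazine checking might generalize to nose-poking, but again it should reach both holes.

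The paired rats may express their learning differently, with some approaching the lever and others the magazine. The lever will probably be a stronger reinforcer for the former, so a cohort rich in magazine approach could dilute the effect. That risks a less decisive result without creating a false one, and the logged contacts and entries will show whether it happened. Rats that run to the lever during the test lose a little poking time, which also works against the hypothesis. The cue's value will fade without food, but brief presentations in a single 40-minute session should leave enough responding for sixteen rats per group to reveal a reasonably large effect. Unpaired rats could come to treat the lever as a signal of no food, although an interaction driven by their avoidance would be visible in the group means.

She should go ahead as planned. An interaction in which paired rats favour the active aperture more than unpaired rats do would support the conclusion that the lever has become a conditioned reinforcer.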